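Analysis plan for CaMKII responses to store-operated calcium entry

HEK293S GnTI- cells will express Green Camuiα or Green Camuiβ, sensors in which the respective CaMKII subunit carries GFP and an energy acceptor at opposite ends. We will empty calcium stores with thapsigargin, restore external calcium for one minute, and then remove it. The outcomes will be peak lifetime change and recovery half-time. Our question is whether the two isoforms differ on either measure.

Sensor size will determine whether the comparison goes ahead. In cleared HEK293 lysate, Green Camuiα runs as a full complex, but a large fraction of Green Camuiβ runs smaller. Assembly matters because phosphorylation between neighbours prolongs activity, and in neurons an α sensor lacking that site decays about ten times faster. The effect of the small β species on signals has yet to be established, so a direct comparison could not be credited to isoform biology.

1. We will separately transfect 2 million cells per well with 2 µg of the β sensor, β tagged with GFP alone, or GFP-tagged α. Singly tagged β is the reference that separates the sensor design from the isoform's own behaviour. The α protein marks full complexes.

2. At 48 hours, we will sonicate cells in 250 µl Tris-buffered saline and centrifuge for 10 minutes at 70,000 r.p.m. in a TLA110 rotor.

3. We will separate 20 µl of supernatant by size exclusion on Superose 6 10/300 at 0.4 ml/min, with excitation at 475 nm and emission at 507 nm. Peaks following the marker will count as smaller species.

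4. A denaturing gel of supernatants and pellets, probed for GFP, will be assessed before the traces. Fragments will require us to address cleavage and repeat.

5. Mostly pelleted protein, or late elution of both β constructs, will prompt a new extraction and a test of untagged β, detected in fractions with a CaMKII antibody.

6. Late elution confined to a full-length sensor will prompt trials of other linkers or tag positions, each sized afresh.

7. Once sensor and reference are intact and full size, we will calibrate using mutants that lack calmodulin binding or the phosphorylation site.

We will then compare peaks and half-times, treating independent transfections as replicates and including only constructs that have passed these steps.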